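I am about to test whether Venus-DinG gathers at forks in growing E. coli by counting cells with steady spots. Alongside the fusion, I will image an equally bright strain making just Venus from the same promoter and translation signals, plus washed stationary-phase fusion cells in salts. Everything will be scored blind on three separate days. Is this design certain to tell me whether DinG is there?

No. It can support binding, but it cannot prove absence, because a few molecules or brief stays may be invisible.

Your controls are right. Even without a partner, Venus from the recG or rep promoter produces steady-looking spots in some 30% of growing E. coli, which untagged cells would never warn you about. That rate is not consistent across labs, so let your Venus strain establish yours.

Go ahead, and infer binding if the fusion tops both controls beyond day-to-day variation. If it merely matches Venus alone, report that you did not detect binding.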